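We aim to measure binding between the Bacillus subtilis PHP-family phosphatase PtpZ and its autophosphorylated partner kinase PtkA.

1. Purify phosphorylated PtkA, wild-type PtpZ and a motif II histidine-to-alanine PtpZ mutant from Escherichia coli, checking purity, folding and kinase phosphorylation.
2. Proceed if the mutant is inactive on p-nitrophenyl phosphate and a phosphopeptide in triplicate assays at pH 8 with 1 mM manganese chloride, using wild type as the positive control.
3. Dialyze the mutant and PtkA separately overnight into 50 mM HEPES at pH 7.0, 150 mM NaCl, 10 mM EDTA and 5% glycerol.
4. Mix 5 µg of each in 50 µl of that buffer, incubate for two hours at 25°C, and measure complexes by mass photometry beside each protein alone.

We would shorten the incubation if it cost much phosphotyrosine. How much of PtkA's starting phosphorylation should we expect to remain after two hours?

Five micrograms of each protein in 50 µl gives roughly 3 to 4 µM of each, so there is about one phosphatase per kinase. That makes me look twice at the word inactive. A mutant that barely registers against excess substrate would need only a few turnovers in two hours to strip its partner, and the natural partner may be a better substrate than a peptide.

For that to happen, though, the mutant must work in the binding buffer. The activity test uses pH 8 and manganese, whereas the incubation uses pH 7 and EDTA, so I need to know which way the change pushes. PHP phosphatases use a cluster of metal ions to bind the phosphate and activate the attacking water, and PtpZ favors alkaline conditions. The conserved histidines help hold that cluster together. The mutant will therefore have failed under favorable conditions before being moved to a lower pH and dialyzed overnight against 10 mM EDTA. A buried metal can resist chelation, but I would not expect an already damaged site to keep a working cluster. Both changes should reduce any residual activity.

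Could the phosphate leave another way? PtkA might transfer it back to copurified ADP, but that needs magnesium, and the dialysis removes free nucleotide while chelating the metal. Spontaneous hydrolysis is negligible, since phosphotyrosine is stable at neutral pH and 25°C.

That leaves a contaminating E. coli phosphatase that needs no metal. An appreciable amount in the mutant preparation should have shown up in step 2. The PtkA preparation does not go through that assay, but it will have been checked for purity and will have kept its phosphate through lysis and purification, when contaminants were much more abundant. I see little reason to expect a remaining trace to matter.

I expect essentially all of the starting phosphorylation to remain, probably more than 95%. That figure is a judgment from the chemistry, but I am confident that any loss will be too small to affect the binding measurement. I would keep the two-hour incubation as written.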